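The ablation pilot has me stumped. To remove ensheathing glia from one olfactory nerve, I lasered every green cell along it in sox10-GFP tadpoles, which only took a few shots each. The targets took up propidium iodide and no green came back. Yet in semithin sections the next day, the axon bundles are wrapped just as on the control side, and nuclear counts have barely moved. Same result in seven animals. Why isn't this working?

Your ablation probably worked, but the reporter is missing most of the ensheathing glia. In the larval Xenopus olfactory nerve, sox10-GFP can label just a few round, mostly superficial cells of unknown identity, while the wrapping cells are fusiform and number in the hundreds. Propidium uptake and lasting GFP loss support killing, but losing so few cells would barely change wrapping or nuclear counts.

This pattern may not hold everywhere, so stain intact nerves for GFP, nuclei and vimentin, and count what fraction of wrapping cells are green. Vimentin can also label fibroblasts, so look for processes surrounding axon bundles. Also fix a few animals immediately after ablation. Plenty of healthy wrapping cells would mean they were never targeted, whereas loss followed by recovery would indicate unlabeled replacements. Dead sheaths can linger, which electron microscopy would reveal.

If coverage is poor, use a broader, validated reporter or target nerve-associated nuclei with a ubiquitous nuclear label, checking that the axons survive.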